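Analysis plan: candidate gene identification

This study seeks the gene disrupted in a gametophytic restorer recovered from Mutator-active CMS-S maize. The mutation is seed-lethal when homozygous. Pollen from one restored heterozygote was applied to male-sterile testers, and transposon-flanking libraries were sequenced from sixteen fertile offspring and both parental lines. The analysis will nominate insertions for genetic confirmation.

We will retain paternal insertions detected in at least fourteen offspring, even if some match all sixteen. Pollination selects for new restorers at many loci, so fertile offspring can truly lack the original. Assuming 4% independent exceptions, requiring all sixteen would lose the causal insertion about half the time, whereas allowing two absences retains it with over 95% probability. That rate is uncertain and will be revised during genotyping. PCR-confirmed noncarriers will be crossed with CMS-S heterozygotes for the original restorer. Normal kernels indicate a different restorer and leave the candidate standing, while about half defective kernels count against it.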